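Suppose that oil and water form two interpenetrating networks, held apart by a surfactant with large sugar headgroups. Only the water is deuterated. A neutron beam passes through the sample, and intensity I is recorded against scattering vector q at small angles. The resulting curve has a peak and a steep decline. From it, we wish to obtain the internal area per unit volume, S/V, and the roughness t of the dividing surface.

One blurred step in scattering length density gives q⁴I = K exp(−q²t²). With Q = ∫q²I dq and oil fraction φ of the oil-plus-water volume, S/V = πφ(1−φ)K/Q.

Hydrated sugar heads probably insert an intermediate layer. Thin layers scatter as q⁻², so approximately q⁴I = (K + Bq²)exp(−q²t²). For small Bq²/K, this resembles K exp[−q²(t² − B/K)]. A good-looking fit therefore returns too little roughness, and excess intensity absorbed into K inflates S/V. This mechanism is unconfirmed, but contrast variation can test it.

Two checks follow. First, after subtracting an independently constrained background, q⁴exp(q²t²)I must be constant beyond the peak if the model holds. A shoulder surviving reasonable changes in background and t rules it out, as can happen with salt-free, deprotonated di-rhamnolipid.

Second, area scales inversely with domain size. Obtain the period d from a Teubner–Strey peak fit and calculate (d/2)(S/V)/[φ(1−φ)]. Bicontinuous geometry predicts about 6–7, and larger values suggest inflated area.

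With a plateau, call S/V and t apparent. Without one, report d, withhold t, and omit S/V or flag it as probably high.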